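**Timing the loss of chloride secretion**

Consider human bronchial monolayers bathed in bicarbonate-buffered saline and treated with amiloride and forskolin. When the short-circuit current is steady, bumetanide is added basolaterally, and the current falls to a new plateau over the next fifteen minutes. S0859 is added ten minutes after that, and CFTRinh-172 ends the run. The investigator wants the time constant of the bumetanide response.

A decline that follows S0859 needs special handling, because that drug evokes a brief opposing current, probably through calcium-activated chloride channels. Here, however, S0859 enters the bath after the response of interest has finished, so it cannot affect the fit.

Proceed in the ordinary way. Select the data from the completion of bumetanide mixing until just before the next addition, and fit I(t) = I∞ + A·exp(−t/τ), with plateau I∞ and amplitude A. Inspect the residuals, and report τ as an apparent value that includes the time for drug access.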